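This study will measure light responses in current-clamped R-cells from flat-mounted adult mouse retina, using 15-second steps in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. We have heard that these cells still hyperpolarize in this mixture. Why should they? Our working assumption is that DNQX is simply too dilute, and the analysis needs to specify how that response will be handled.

We expect a modest hyperpolarization lasting the whole step, with offset bursts in some cells, because OFF transmission partly survives the mixture. This remnant depends largely on GluK1 kainate receptors, probably those at cone contacts with OFF bipolar cells. Raising DNQX has not been shown to work as well as blocking GluK1 selectively, so we will use 1 μM ACET, which eliminates most of the response.

The primary measure will be voltage in the final five seconds of light minus baseline, read from the lower envelope of the trace to reduce the influence of spikes. Offset firing will be scored separately. We will also plot amplitude against intensity from about 11 to 13.5 log photons/cm²/s, over which the OFF remnant should change little.

Because findings vary among laboratories, we will measure each treated cell before and after ACET. Control cells will spend the same total time in the original mixture. A loss beyond that in controls will be assigned to GluK1-dependent input, and an equal loss in both groups to wash-in or rundown. Any response unchanged by ACET will be investigated as a separate signal.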